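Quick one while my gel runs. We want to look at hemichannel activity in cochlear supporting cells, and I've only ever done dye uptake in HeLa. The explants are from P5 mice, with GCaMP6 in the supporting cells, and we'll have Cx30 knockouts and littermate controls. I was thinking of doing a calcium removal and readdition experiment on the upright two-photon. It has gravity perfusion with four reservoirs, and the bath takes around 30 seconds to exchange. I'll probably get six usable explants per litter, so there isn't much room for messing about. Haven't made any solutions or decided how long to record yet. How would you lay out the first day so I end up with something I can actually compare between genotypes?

I'd spend one control explant on setup, then run one identical protocol on the rest, alternating genotypes blind.

1. Make HEPES-buffered saline with glucose, pH 7.4. Fill the reservoirs with normal saline (1.3 mM calcium), divalent-free saline, divalent-free plus 100 µM carbenoxolone, and normal plus 10 µM ATP. Match osmolality.
2. Anchor the explant and equilibrate for 15 minutes. Use the same cochlear turn, cell type and temperature throughout.
3. Image at about 920 nm and 1 to 2 Hz, with fixed power.
4. Record two minutes of baseline, five of removal and five of readdition. If the pilot barely responds, try ten minutes of removal, or leave about 60 µM calcium in, since going too low can blunt readdition responses in keratinocytes and might here too. Then lock the solutions and timing.
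5. After recovery, repeat with carbenoxolone, preincubating during removal, and finish with ATP to check responsiveness. Repeat without drug in the pilot to gauge rundown.

Compare integrated ΔF/F0 over the first two minutes of readdition (longer if the pilot shows a delayed wave), using the initial baseline and one value per mouse. Your exchange is too slow for meaningful slopes, and you'll need several litters. Time solution arrival with dye beforehand.

Analyse the removal period too, since low calcium can trigger ATP-driven waves. Carbenoxolone also blocks gap junctions and pannexins, so confirm differences with your dye uptake assay. Check which knockout you have, because the original Cx30 line also has much less Cx26.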